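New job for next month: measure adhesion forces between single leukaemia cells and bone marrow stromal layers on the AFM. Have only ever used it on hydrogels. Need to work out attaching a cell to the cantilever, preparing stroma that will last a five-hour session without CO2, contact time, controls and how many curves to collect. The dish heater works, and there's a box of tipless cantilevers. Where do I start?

Start by practising cell capture, which is the fiddliest part, and check your Z range. Separating two cells can take 50 to 100 µm.

1. Choose cantilevers around 0.01 to 0.06 N/m. Plasma clean, coat with Cell-Tak or concanavalin A (about 1 mg/mL for 30 minutes), rinse and calibrate. Prefer Cell-Tak if lectin activation matters.

2. Grow stroma to confluence on fibronectin, leaving a bare, BSA-blocked patch for capture. Use CO2-independent medium or bicarbonate-free medium with 20 mM HEPES at 37°C. Limit evaporation and swap dishes every two hours. If you're tempted to fix the stroma to make it last, check forces against live layers first, since aldehydes make some cell layers stickier, though not all.

3. In serum-free medium, press onto a leukaemia cell at 0.5 to 1 nN for five seconds, lift, and rest it for ten minutes.

4. Begin at 0.5 to 1 nN and 5 µm/s, with contacts of 1, 10 and 30 seconds in mixed order. Rest between curves and vary the location.

5. Collect five to ten curves per contact time from 10 to 15 cells per condition across three days. Summarise peak force and detachment work per cell.

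6. Use BSA-coated surface as background and an integrin-blocking antibody, such as anti-CD49d, against its isotype for specificity.

Coat several spare cantilevers, and check that the cell is still attached after long contacts.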